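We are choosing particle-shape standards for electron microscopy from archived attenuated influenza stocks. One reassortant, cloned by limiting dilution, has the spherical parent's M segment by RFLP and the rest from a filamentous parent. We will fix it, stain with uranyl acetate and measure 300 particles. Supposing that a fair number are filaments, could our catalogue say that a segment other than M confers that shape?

Best answer: You would be reasoning from a population's label to its individual members. When that label comes from dilution and a few marker sites, descendants of a second founder can go unrecorded, as can changes between the sites.

Your filaments might come from virus carrying the other parent's M, or an altered M, and you would be crediting the wrong segment. Reassortants cloned and typed this way can contain both parental versions, abundant enough for ordinary sequencing, probably because several particles seeded them. They often differ from the parental sequences too.

So sequence all segments from the passage you image, with both parents. Check the traces for two alleles at several positions, and list mutations. Plaque-purify again, then genotype and image several subclones, plus an independently derived reassortant. Make the catalogue claim only if filaments persist in verified clones carrying just the spherical parent's unaltered M.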